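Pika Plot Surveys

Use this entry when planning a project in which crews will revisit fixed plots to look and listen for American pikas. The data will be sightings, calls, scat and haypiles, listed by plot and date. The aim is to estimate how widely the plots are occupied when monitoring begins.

These records yield an initial occupancy estimate about a quarter lower under sign-specific true and false detection probabilities than under the standard pooled model.

1. Score each current sign 0 or 1 per survey, because signs differ greatly in detectability.
2. Grade each observation as ambiguous or unambiguous, because one sign type can supply both.
3. Fit sign-specific detection with false positives, fixing them at zero for unambiguous observations to make the other rates estimable.
4. Refit without false positives to expose that assumption's effect.
5. Since their relative accuracy is unresolved, report both estimates.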